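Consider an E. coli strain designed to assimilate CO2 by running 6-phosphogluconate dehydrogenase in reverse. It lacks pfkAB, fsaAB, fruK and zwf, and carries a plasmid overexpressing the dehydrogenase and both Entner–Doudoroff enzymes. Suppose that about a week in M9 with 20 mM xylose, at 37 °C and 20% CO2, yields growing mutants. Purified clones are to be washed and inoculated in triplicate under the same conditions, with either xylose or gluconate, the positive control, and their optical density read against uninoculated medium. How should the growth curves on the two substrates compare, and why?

Your two substrates reach the same intermediate at very different costs. Gluconate needs only uptake and phosphorylation to enter Entner–Doudoroff, bypassing the deletions. Xylose must become ribulose 5-phosphate and undergo a slow, thermodynamically difficult carboxylation that consumes NADPH. Gluconate therefore checks viability and the downstream enzymes, but not carboxylation.

I did consider whether mutants could escape by dumping fructose 6-phosphate as glucose. That would discard twelve of every fifteen xylose carbons, leaving one triose to pay for three sugars' uptake and phosphorylation as well as growth. It would also need substantial phosphatase activity and export against glucose recapture, so it is unlikely to explain sustained growth.

At equal molarity, gluconate also supplies six carbons against xylose's five, which your medium blank won't cancel. However, that modest difference mainly affects final density and wouldn't explain a large gap in exponential rate.

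You should see the clones grow on both, with a shorter lag and clearly faster growth on gluconate. Xylose cultures should rise more slowly, probably to a somewhat lower plateau, because carboxylation and NADPH supply limit them. They shouldn't repeat the week-long wait, since the enabling mutations are already present.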